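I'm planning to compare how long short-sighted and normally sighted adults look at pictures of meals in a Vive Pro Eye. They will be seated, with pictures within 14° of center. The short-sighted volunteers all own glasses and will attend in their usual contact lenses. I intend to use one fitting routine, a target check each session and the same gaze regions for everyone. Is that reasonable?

Using one routine and one region size is the standard approach, and its weakness appears when it is designed without glasses wearers and then applied to them. Informal experience is that frames tend to fold this headset's rubber flaps over its illuminators, so flaps and fog need checking before anyone is turned away. Glasses wearers also track less accurately and less precisely after calibrating.

Your volunteers, however, will be in contact lenses. There will be no frames to catch the flaps, and contact lens wearers track about as well as people who need no correction. You have no reason to enlarge their regions or budget for extra losses in that group.

Confirm on arrival that they have their contacts in, then fit and calibrate normally. Keep your target check, since an occasional session passes calibration yet tracks poorly. Use head-fixed targets covering the pictures' positions and depths, and refit and remeasure if errors could confuse adjacent meals. Go ahead with the same routine and regions for both groups.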